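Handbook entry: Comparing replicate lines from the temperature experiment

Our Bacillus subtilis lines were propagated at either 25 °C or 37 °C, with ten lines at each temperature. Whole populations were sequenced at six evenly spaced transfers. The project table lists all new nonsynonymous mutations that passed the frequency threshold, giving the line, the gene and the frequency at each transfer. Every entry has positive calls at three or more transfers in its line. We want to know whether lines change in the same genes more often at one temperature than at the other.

Pooling mutations over a time course can mislead when some were detected on only one date. Those private to a line inflate the union of two gene lists, so the treatment with more of them appears less parallel. Neither a frequency threshold nor a chance correction reliably prevents this, and such data must be compared with and without the single detections. Here, every mutation was called at least three times. Requiring two detections would remove nothing, so use the ordinary pooled comparison.

1. List all mutated genes for each line, counting each gene once. Different mutations in the same gene count as parallel change at this level. Include mutations that never fixed, because a change can last without taking over.
2. For each pair of lines at the same temperature, calculate the Jaccard index, J = |A∩B| / |A∪B|. This expresses the shared genes as a fraction of those mutated in either line.
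3. Average the 45 pairwise values at each temperature and subtract one mean from the other. This difference is the effect you are estimating.
4. Shuffle the temperature labels among the twenty lines, keeping ten in each group, and recalculate the difference several thousand times. Move whole lines, because each contributes to nine pairs and those pairs are not independent.
5. Find the fraction of arrangements, counting the observed one, whose absolute difference is at least as large as the real one. This is the two-sided P value.
6. Report both means, their difference and the P value, since a nonsignificant test alone does not establish equal parallelism. State that all mutations were detected repeatedly, so readers know that single detections cannot explain the result.
7. Describe shared genes as repeatedly mutated. Showing that they were selected takes further evidence, because hitchhikers and mapping errors can also appear in successive samples.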